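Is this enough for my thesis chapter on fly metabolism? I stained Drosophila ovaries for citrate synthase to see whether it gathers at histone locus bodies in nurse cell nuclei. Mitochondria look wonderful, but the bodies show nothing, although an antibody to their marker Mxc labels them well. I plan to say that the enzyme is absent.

Neither of your positive signals comes from citrate synthase inside a body. Its epitopes could be hidden there while mitochondria and Mxc stain perfectly. How often this happens is unknown, so test it.

Express a GFP fusion with the epitopes intact and the mitochondrial targeting peptide removed. Stain identically with the same antibody, confirming that diffuse fusion is detected. Compare background-subtracted body-to-nucleoplasm ratios in both channels. If staining follows GFP enrichment, write "no detectable enrichment". If it misses green bodies, or none turn green, your question stays open.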